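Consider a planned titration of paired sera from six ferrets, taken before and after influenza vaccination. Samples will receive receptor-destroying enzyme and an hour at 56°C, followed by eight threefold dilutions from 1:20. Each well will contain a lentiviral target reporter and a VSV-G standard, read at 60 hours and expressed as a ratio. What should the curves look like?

Complement is the obvious worry, but the heating inactivates it. Less conspicuous is that the reference undergoes the very exposure being studied. If it changes, a relative measurement changes with it, whatever the subject does. Collagen offers an example: glycation contracts the fibrils' initial spacing, exaggerating percentage extension even when final spacing is unaltered.

Here the movable baseline is VSV-G infectivity. Were it halved, an inactive pre-immune serum would read 200%, and an immune serum leaving 20% of the target would read 40%, understating the response.

Ferret sera can in fact neutralize VSV-G nonspecifically after both treatments. Its curve may therefore dip in concentrated serum and recover on dilution, though the cause, size and frequency are unknown. The flat line expected with mouse sera cannot be assumed.

Pilot RdPro beside VSV-G with several serum pairs, plotting each envelope separately as a percentage of its background-corrected no-serum signal. Adopt RdPro if it stays within no-serum scatter without a trend, and only then draw expected curves and set acceptance limits.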